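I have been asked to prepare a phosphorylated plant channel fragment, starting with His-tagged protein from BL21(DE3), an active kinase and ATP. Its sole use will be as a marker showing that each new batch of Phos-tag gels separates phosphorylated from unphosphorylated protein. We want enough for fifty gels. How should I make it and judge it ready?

This leans on a standard stock, and those can slip their own effects into a result. A light-activation transgene in worms, for example, can in double dose damage the neurons it is meant to test. My equivalent is that a fragment can leave E. coli already phosphorylated, probably by the host, which would inflate any activity I credited to the kinase.

But that error needs a claim about who attached the phosphate, and I am making none. The sample only has to show that a gel resolves the two forms. Bacterial phosphate would serve perfectly well.

I will use the protein as purified, run a short kinase time course, and choose a point with clear fast and slow bands on Phos-tag and one band on an ordinary gel. Then I will scale up, stop with sample buffer and freeze fifty aliquots.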